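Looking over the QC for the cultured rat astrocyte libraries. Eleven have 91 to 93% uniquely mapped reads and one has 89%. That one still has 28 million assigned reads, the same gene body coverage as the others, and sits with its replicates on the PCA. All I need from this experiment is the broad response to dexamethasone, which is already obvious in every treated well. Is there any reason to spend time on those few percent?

No, keep the library and carry on. A unique mapping rate of 89% is good for rat RNA-seq, and a gap of two to four points is ordinary variation between preps. The checks that would reveal a meaningful problem all look fine: 28 million assigned reads is plenty, matching gene body coverage argues against degradation, and the sample sits with its replicates.

Small differences like this usually come from slightly more ribosomal RNA, adapter or short inserts. None of those would change a broad dexamethasone response at this level, and normalisation handles the difference in depth.

Run the differential expression with all twelve, and report unique mapping as 89 to 93% in the methods.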